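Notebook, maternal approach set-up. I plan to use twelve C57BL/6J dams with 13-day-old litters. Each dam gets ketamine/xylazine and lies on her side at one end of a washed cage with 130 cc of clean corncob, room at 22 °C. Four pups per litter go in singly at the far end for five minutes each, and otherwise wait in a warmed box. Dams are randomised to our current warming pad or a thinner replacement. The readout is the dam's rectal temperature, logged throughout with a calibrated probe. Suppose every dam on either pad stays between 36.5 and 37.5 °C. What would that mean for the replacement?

Would those temperatures have stayed up without a working pad? I can't see how. Ketamine/xylazine suppresses heat production and thermoregulation, and a mouse lying still in a 22 °C room loses heat quickly. Four five-minute trials plus changeovers keep her there for more than twenty minutes, long enough for an inadequate pad to show as a falling trace. Lactation raises her metabolism, but won't defend her core temperature under this anaesthetic. The comparison gives the thinner pad a real chance to fail.

The pups might lend her some warmth, coming from a heated box. However, each weighs only around six or seven grams, arrives alone and spends at most five minutes against her. That is too little to disguise a poor heater, and it happens in both groups. The corncob could insulate her or obstruct heat from below, but 130 cc makes only a shallow scattering across a cage floor. It is also the amount I will actually use, so whatever it does belongs in the test.

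I also wonder about a thinner pad spreading warmth differently across the floor. Thirteen-day-old pups, with their eyes barely opening, rely on warmth and odour to find the dam, so that could matter if I were comparing approach latencies between pads. Here I am measuring only whether the dam stays warm, and the pups' route to her cannot appreciably alter that. Continuous logging with a calibrated rectal probe measures it directly and would catch both an early dip and a gradual overshoot. Six dams per pad won't prove identical performance, but every animal staying within a one-degree band is persuasive for an equipment check.

I would take the result at face value: the replacement maintains normal core temperature in anaesthetised dams for this procedure, at this room temperature. I'm quite sure of that interpretation. I'll run the twelve as planned and, if the traces come out that way, adopt the thinner pad.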